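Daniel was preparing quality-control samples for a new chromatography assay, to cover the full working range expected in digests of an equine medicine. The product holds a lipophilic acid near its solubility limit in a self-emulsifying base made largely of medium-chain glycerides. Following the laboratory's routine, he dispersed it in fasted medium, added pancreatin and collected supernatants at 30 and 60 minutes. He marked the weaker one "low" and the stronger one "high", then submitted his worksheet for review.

Collect a new pair, one immediately before pancreatin is added and one about 5 minutes after. Daniel's samples may both lie inside the real range, leaving the assay untested at either end.

Before digestion, the droplets are fine enough to survive a benchtop spin, so nearly all the drug can register as aqueous. Soon after enzyme addition, most of it can be lost to a dense oil and some precipitate. By 30 to 60 minutes, a good share may have returned. Missing that short-lived low is the main weakness of his worksheet.

He should first map one run at the product's loading and the usual enzyme activity, with small aliquots during dispersion and at 5, 10, 15, 30 and 60 minutes. An earlier aliquot is worthwhile if the exact floor matters. Published support cannot be assumed for his drug, because the pattern is known from a single acid and its salts. Long-chain lipids or fed media would need their own check.

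He should then take the high control as dispersion ends, and the low control at the mapped minimum, falling back on 5 minutes if mapping is impossible. Lipase must be inhibited on collection, or the sample will keep changing on the bench.

Both tubes need the same centrifugation, such as 15 minutes at 9,800 g and 37 °C. Drug-rich oil collects just over the pellet, and drawing up any of it would inflate the low control.

Next, he should measure an uncentrifuged portion and calculate percent aqueous as 100 × aqueous concentration / total concentration, accounting for dilution by enzyme and titrant. Products of different strengths should be compared in absolute concentrations.

Finally, he should accept the pair only if the high assays close to the total and the low clearly below it. Otherwise he needs to revisit the timing, because exchanging labels will not widen the range.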